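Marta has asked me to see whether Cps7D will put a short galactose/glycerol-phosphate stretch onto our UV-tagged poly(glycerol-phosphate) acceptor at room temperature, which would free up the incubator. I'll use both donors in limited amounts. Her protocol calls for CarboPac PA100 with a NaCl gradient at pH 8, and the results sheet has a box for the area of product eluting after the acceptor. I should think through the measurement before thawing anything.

That box asks for the wrong thing. Galactose pulls retention earlier and glycerol-phosphate pushes it later, so on short acceptors complete repeats roughly cancel out. Poly(glycerol-phosphate) acceptors carrying a short stretch of these repeats actually elute earlier than the starting material. I could enter zero for a reaction that worked well. The column is fine for single transfers or long polymers, but I am making neither.

I'll score this by 25% PAGE. I need the room-temperature reaction, one at our usual temperature, and unreacted acceptor. Each temperature also needs a tube without acceptor, or I could mistake untagged polymer made from scratch for my product, since both stain. I'll try 10 µl of sample with 10 µl of 2 M sucrose for loading and develop with Alcian blue/silver. I won't promise Marta a repeat count, because the gel's resolution for so few is not established.

I'll replace the box with "acceptor-dependent products on gel", and tell her that room temperature works if that lane has them.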